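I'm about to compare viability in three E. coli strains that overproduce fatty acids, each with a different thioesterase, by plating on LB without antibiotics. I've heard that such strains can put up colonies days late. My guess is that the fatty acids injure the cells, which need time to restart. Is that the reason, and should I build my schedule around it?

It may be, but nobody has established that, and the colonies could just grow slowly all along. An overnight count misses them in both cases, so do allow the time. Some producers are reported to add colonies for about five days, while a close relative is done in two. Lateness won't tell you which survives best, because a slow strain can end up far more viable or equally poor.

Give your plates one night at 37°C, then recount at room temperature. Book four more nights, and compare the three strains once every count has stopped rising.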